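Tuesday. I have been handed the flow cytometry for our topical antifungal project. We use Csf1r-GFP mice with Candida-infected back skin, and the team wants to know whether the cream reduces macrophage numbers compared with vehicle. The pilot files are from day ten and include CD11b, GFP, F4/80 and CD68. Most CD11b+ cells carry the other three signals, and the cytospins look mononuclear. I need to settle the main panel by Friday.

My first thought was to reuse the pilot gate, but what else could fall inside it? In virus-infected mouse skin, Ly6G+ cells can be GFP+, F4/80+, CD68+ and mononuclear together, although they are probably not monocyte-derived. My four confirmations therefore cannot separate the two candidates. Nor can I lean on day ten, because those cells can accumulate after monocytes and dominate the second week. If the cream reduced them, I would wrongly report fewer macrophages.

I don't know whether this happens with Candida. The full phenotype rests on one viral model, so I need to look in our own tissue.

1. I will add Ly6G and Ly6C, which is the change that matters most. I need clone 1A8, since Gr-1 binds both antigens.
2. I will gate live CD11b+ singlets and exclude CD19+, CD90+ and NK1.1+ events. Two cells stuck together could imitate a mixed phenotype.
3. I will split Ly6C+Ly6G− from Ly6C+Ly6G+ cells first, then read GFP, F4/80 and CD68 within each against fluorescence-minus-one controls.
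4. For each mouse, I will calculate 100% minus the Ly6G+ percentage of that CD11b+ gate. This is only an upper bound on the monocyte/macrophage share, because eosinophils and dendritic cells can contribute. I will also compare absolute subset counts between treatments.
5. I will check ambiguous cells in CX3CR1-GFP mice, using separate animals because both reporters are green. An absent signal would argue against monocyte origin. Surface CD115 won't settle it, as it can be undetectable in digested inflamed skin.
6. I will sample both arms on days three, five, seven and ten, in case the leading population switches.

For now, my pilot summary will say "mononuclear CD11b+ myeloid cells expressing Csf1r-GFP, F4/80 and CD68." Any atypical Ly6G+ cells will be named by phenotype, without calling them neutrophils or suppressor cells. If they are rare throughout both arms, I can drop this concern.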